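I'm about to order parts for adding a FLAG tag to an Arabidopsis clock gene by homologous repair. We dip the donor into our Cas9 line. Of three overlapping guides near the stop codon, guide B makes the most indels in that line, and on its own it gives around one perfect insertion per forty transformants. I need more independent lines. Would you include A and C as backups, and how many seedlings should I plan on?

Use guide B alone, in a single cassette, and put the spare effort into screening. One in forty is already efficient targeting. At that level, backup guides or further copies of B may cut no better and can cost you half or more of your perfect insertions. You could easily miss the loss, since the share of seedlings passing junction PCR tends to hold steady.

Keep two columns in your records, one for junction positives and one for precise alleles. A seedling enters the second only when primers outside both arms give the correct full-length product. With such a small tag, sequence that product.

Your precise rate is 0.025, so 3/0.025 = 120 transformants gives about a 95% chance of at least one line, and three on average. Scale up for more.

I would reconsider if precise yield proved to be well below one percent. Then try your second-best guide alone and a three-cassette build. This advice rests on few loci and other groups report mixed outcomes, so test any such change alongside B alone.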